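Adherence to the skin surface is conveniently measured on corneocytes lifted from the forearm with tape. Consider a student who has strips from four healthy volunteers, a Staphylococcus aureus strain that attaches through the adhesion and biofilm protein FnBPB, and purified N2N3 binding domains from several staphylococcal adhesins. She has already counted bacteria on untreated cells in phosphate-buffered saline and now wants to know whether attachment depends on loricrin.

Her main blocker should be the ClfB domain, which also binds loricrin. FnBPB's own domain can leave counts unchanged and produce clumps, even without added zinc, possibly because it covers the ligand but then catches FnBPB on the bacteria. She should pretreat separate portions with buffer or 6 µM ClfB, FnBPB or nonbinding ClfA domain, wash, and add bacteria. She should then score both total bacteria and the fraction in clumps. Inhibition by ClfB but not ClfA supports shared ligands, though not loricrin uniquely. Unchanged counts with new clumps cannot exclude loricrin.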